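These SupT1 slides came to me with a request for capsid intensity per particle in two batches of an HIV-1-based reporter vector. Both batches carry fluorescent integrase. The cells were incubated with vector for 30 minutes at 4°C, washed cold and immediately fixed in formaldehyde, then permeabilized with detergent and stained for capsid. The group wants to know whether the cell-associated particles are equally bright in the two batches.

I'll segment on integrase in 3D so that faintly stained particles count, then divide each spot's mean capsid signal by the glass-bound virion average.

Would anything hide the antigen? That happens inside nuclei, where CPSF6 coats capsids and SupT1 cells need both PF74 and methanol for efficient staining. These cells stayed cold until fixation, which permits binding but prevents fusion. The particles are still at the surface and have never met nuclear CPSF6. The ordinary stain is therefore appropriate, and I'll compare the batches using the slides as they are.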